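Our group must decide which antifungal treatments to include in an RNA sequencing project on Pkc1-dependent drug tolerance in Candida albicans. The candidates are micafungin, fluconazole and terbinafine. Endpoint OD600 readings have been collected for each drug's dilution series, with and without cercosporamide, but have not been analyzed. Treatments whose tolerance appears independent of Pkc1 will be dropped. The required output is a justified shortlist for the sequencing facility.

Terbinafine will not be dropped on the existing readings. Cercosporamide can mask Pkc1 dependence with this drug and is reported to protect hypersensitive mutants against it, so the screen could discard a treatment that genetic evidence favors. Enhancement of micafungin, or even of fellow ergosterol inhibitor fluconazole, would not validate the terbinafine pairing.

Before shortlisting, we will retest terbinafine with staurosporine. A twofold titration over about 5–1,000 ng/mL will identify the largest dose permitting roughly 90% growth. Gradients with and without that dose will be read after 48 hours at 30°C. The current data will serve for the other two drugs.

For every series, MIC80 will be the lowest concentration leaving at most 20% of the corresponding antifungal-free signal after blank subtraction. A reproducible decrease with inhibitor will qualify a treatment. Exclusion will require demonstrated inhibitor activity and no sign of protection at inhibitory drug concentrations.

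Since the incompatibility is thinly documented, we will compare both terbinafine datasets. Staurosporine inhibits numerous kinases, so the label "Pkc1-dependent" will remain provisional until tested genetically.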